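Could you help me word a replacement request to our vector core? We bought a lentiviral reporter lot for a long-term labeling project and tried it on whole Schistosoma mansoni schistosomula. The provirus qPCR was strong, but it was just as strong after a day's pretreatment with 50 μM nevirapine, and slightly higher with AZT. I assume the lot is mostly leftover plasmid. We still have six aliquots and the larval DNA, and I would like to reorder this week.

Rejecting the lot now could mean discarding good vector and getting the same readings from its replacement. Intact schistosomula can show undiminished or higher provirus signals under antiretrovirals despite integration, even with nevirapine, which the worm need not activate. Support for this is still narrow, so test your lot as follows.

Treat an aliquot with DNase and split it. Keep one half at 65°C for two hours, then give matched doses to fresh larvae. Measure early and late vector cDNA after 24–48 hours, and repeat your provirus assay. Plasmid survives that heating, whereas signal requiring active particles should fall to around background.

Meanwhile, send your stored DNA for junction sequencing. Keep reads with the vector end plus 30 or more uniquely mapped worm bases at mapping quality 30. Deduplicate, merge sites within 250 bases, and list separately those with the terminal CA directly touching host DNA.

You can also try both drugs and this lot on mammalian cells, though inhibition there says nothing about drug action in worms.

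Keep the lot if the signal is heat-sensitive and authentic junctions turn up. Otherwise, ask the core about carryover or unintegrated DNA.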